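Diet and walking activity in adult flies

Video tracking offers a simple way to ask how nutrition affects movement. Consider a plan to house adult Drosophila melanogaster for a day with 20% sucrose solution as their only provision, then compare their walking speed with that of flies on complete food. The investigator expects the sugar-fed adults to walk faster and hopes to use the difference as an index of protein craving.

A concentrated sugar diet may change more than one need. Foraging third-instar larvae kept on 20% sucrose for 90 minutes eat more yeast, but they also drink about twice as much. Their faster crawling returns to roughly normal after 15 minutes on water, and thirst is its likely cause. Adults on a longer treatment may behave differently, so the larval effect is a reason to check the index.

Begin by measuring water and yeast intake separately in treated and fed adults. Then carry out the most informative comparison by dividing one treated cohort between plain water and fresh 20% sucrose. Transfer both identically, and track them beside equally handled fed flies. Fifteen minutes is a starting point borrowed from larvae, and it may need adjusting.

Recovery restricted to water points to water balance or sugar load, whereas recovery in both groups points to handling or time. Speed that stays high in both makes protein refeeding the next test.

Until those checks support the index, report any change in walking as an effect of the sucrose diet.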